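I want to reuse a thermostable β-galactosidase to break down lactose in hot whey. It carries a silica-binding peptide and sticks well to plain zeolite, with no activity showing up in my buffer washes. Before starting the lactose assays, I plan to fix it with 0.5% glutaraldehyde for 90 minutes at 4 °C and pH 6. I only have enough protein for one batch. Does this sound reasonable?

**Best answer:** Use 10%. Bare zeolite has no amines, so permanent retention depends on linking the proteins to one another. A brief, cold treatment at 0.5% can leave roughly half the enzyme removable, making leaching a larger risk than inactivation.

Per 5 mg of zeolite, mix 40 µL of 25% glutaraldehyde with 60 µL of buffer, keeping your other conditions. The peptide alone survives buffer washes, so challenge a washed aliquot with 1 M betaine, pH 6, and assay the eluate. Do check, because 10% rests on few enzymes and is not a proven optimum.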